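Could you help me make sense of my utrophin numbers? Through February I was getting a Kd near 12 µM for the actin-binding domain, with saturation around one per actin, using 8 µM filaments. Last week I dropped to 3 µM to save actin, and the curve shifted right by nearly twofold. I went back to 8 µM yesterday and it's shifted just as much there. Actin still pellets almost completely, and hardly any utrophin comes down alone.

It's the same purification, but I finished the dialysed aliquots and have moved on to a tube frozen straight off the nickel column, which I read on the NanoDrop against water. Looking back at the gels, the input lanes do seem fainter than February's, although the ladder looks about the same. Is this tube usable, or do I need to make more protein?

The tube is probably usable, but I think it holds about half as much utrophin as the NanoDrop says. Nickel elution buffer can absorb appreciably at 280 nm, depending on the imidazole grade, and a water blank counts that as protein. Adding less than you thought would explain both the fainter inputs and the same shift at either actin concentration.

The quickest check is to run the stock beside BSA standards, plus any leftover February gel sample. A Bradford assay also works, since it tolerates imidazole. Sample the stock before and after a clearing spin (100,000 × g for 20 minutes), and read the result this way:

- If both samples are about twofold low, the concentration was wrong. Rescale your recent curves using the measured value and refit. A Kd back near 12 µM settles it, and you can keep those data.
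- If the spin removes a lot, some protein aggregated on freezing. This is less likely, as little pellets alone, unless you already clear it after taking the reading. Use the supernatant and measure it again.
- If correcting the concentration removes only part of the shift, carried-over salt and imidazole are probably weakening binding. This matters most at the top of the titration, where the stock makes up more of the reaction.

Before the next assay, dialyse the tube overnight into February's buffer with one change, or use a desalting column if you want to run it that day. Clear it and read it against the final dialysate or column buffer. You may need to concentrate it, since reaching 80% saturation takes about 50 µM free utrophin. Freeze the remainder in single-use aliquots.

Then repeat one curve. Using 3 µM actin is fine, provided the pellet bands are quantifiable and you fit against free utrophin. I would only make more protein if binding stays weak after buffer exchange, saturation falls well below one per actin, or too little remains.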